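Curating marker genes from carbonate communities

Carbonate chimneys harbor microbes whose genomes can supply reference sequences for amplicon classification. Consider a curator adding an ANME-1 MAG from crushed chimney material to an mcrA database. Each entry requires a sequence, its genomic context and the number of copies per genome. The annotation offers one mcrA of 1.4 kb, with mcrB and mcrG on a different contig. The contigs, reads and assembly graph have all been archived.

Accepting this annotation could make a secondary gene the organism's sole reference. Some ANME-1 possess both a 1.7 kb mcrA within mcrBGA and a very similar copy about 300 bp shorter. The repeat plausibly disrupts assembly, and gene callers may omit the remnant of the operon copy. Good completeness and contamination scores do not exclude this. Use the following procedure, in which the third step matters most.

1. Locate every mcr gene relative to its contig ends. A short gene with flanking DNA on both sides was not shortened by a contig boundary.
2. Identify that gene's neighbors. XerC/XerD-type tyrosine integrases characteristically flank the truncated copy, sometimes with COG4090 genes.
3. Retrieve all DNA between mcrG and the contig end, and compare its six translations with full-length ANME-1 McrA. Align very short remnants as nucleotides. A predicted protein file cannot contain an uncalled fragment.
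4. Map any fragment and the short gene onto a full-length reference. Parts of one gene complement each other, apart from assembler overlap. Separate loci cover shared positions but have different neighbors.
5. Examine the assembly graph and reads across each junction. Comparable depth and ANME-1 affiliation on both contigs argue against a binning error.

When an integrase-flanked copy and an operon fragment are both present, enter a probable assembly-interrupted mcrBGA and a separate truncated mcrA. When the short gene runs off its contig and complements the fragment, one split gene remains plausible. When too little DNA follows mcrG, mark the count as unresolved.

Label copies by context, since a truncated gene can cluster with its full-length counterpart in a tree. The arrangement has been observed only in MAGs, so confirm important entries with long reads or PCR. Record the short copy's function as unknown.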